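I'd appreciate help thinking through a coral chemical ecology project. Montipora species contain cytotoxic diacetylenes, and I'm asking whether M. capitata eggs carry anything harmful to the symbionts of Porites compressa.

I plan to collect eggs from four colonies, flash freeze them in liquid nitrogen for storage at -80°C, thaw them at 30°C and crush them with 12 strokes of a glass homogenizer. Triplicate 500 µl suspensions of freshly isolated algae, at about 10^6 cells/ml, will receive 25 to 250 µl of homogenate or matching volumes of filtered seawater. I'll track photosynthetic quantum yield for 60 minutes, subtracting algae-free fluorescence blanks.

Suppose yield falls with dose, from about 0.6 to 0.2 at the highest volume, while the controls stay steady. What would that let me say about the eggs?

Let's start with what is in the tube. We have 500,000 test algae, with homogenate making up 5 to 33% of the volume. The seawater controls cover that dilution.

M. capitata eggs also carry their own symbionts. At very roughly a thousand per egg and a few thousand eggs in 250 µl, these freeze-damaged cells could outnumber ours. Background fluorescence twice our algae's maximum signal would turn 0.6 into 0.2. Your blanks address this, taking them to be each homogenate dose without Porites algae, subtracted from both fluorescence readings before calculating yield. Simple dimming by the homogenate largely cancels in the ratio.

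Could freezing create the activity? Flash freezing takes seconds, chemistry nearly stops at -80°C, and thawing adds minutes of warmth against an hour in the assay. Freezing ruptures compartments, but so does the homogenizer. Potency could shift somewhat, but creating a two-thirds loss of yield from otherwise harmless material is unlikely, and degradation would make us underestimate it.

So we can say that the egg homogenate contains something that impairs photosystem II in isolated P. compressa symbionts, dose-dependently and within an hour. Diacetylenes are reasonable candidates, though identifying the agent needs fractionation. We have not yet shown that the algae die, that intact eggs release the activity, or that it reaches symbionts inside a coral.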